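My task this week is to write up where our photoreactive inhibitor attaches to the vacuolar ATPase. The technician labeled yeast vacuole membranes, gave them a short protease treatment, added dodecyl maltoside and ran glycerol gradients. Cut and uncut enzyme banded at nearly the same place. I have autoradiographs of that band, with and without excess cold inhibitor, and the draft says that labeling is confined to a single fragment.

The protease came before the detergent and the spin. That order matters, because cleaved pieces held in place by the membrane had a chance to separate before anyone sampled them. The matching positions reassure me very little. With speed scaling as roughly mass to the two-thirds power, a 6% loss slows the enzyme only about 4%. "Confined" is therefore unsupported, even though I have no proof that anything left.

I'll ask for the remaining fractions and pellets from all the gradients and examine each for protein and label. Wherever cold inhibitor weakens a band, I'll get a mass spectrometric identification. A band near the top might be ATPase or some other vacuolar protein that binds the probe, and its position can't settle that.

Next comes the bookkeeping: subtract the competed sample's signal, divide by the proportion loaded, sum over fractions for each ATPase fragment, and compare the total with uncut enzyme. As a cross-check, I'll load a labeled digest of purified enzyme directly. A second labeled fragment there would suggest we lost one, unless purification changed the labeling or cleavage.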